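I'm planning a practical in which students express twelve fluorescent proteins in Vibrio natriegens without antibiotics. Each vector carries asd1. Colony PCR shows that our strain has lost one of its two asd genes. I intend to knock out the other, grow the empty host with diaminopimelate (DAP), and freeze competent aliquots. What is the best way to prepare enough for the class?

Build your frozen stock around a helper plasmid. The empty host will probably be unobtainable, since V. natriegens lacking DAP synthesis does not appear to live on supplied DAP. An import problem is plausible but unproven.

Give your present strain a curable, constitutive asd1 helper that your editing construct cannot target. Only afterwards knock out the remaining chromosomal gene, verify the locus and remove the editing plasmid. Make competent aliquots from that strain. Students should introduce their compatible fluorescent vector under temporary selection and cure the helper last, keeping Asd present throughout.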